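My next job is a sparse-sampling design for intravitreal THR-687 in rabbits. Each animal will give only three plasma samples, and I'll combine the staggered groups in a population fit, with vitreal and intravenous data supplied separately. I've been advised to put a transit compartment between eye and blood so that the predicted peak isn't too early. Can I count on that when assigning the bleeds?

Yes for a much better curve shape, although the fitted peak still comes somewhat early. In rabbits this drug has a broad maximum about half a day to a day after dosing, while the direct model says two hours. Splitting the samples among animals doesn't change that, so I'll include transit from the outset.

I'll write dA/dt = −k1·A and dB/dt = k1·A − k2·B, starting with the whole dose in the vitreous, A, and nothing in transit, B. The central compartment receives k2·B. Vitreal decay fixes k1, and the intravenous data fix the systemic rates. That leaves one k2 shared across doses, plus central volume if it's poorly determined.

Labs and drugs don't all give the same timing, so I'll simulate direct and delayed entry and locate our peak with a one-dose pilot. Its staggered bleeds must closely cover the first hour through three vitreal half-lives, then thin out to six.

For the main design, I'll give every rabbit one bleed on the rise, one across the pilot's peak and one in the tail, extending the middle set beyond the fitted maximum.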